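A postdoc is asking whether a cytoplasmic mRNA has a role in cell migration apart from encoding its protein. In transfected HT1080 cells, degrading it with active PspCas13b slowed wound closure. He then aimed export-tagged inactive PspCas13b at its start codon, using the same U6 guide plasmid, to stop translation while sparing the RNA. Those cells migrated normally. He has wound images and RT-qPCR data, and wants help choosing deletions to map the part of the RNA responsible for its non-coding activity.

The deletion project should wait, because it assumes that translation was blocked. Guides made from U6 are largely retained in the nucleus, and exporting Cas13b does not bring enough of them along. A spacer can support cleavage yet give little or no repression with the inactive protein. The cells may have migrated normally because they still made the protein.

He should rebuild the guide so that it is capped and exported, then repeat the test.

1. Clone the human U1 snRNA promoter, roughly 400 bp, and place an adenosine at the transcription start. Other bases give weaker activity or scattered starts.
2. Substitute his 30-nucleotide spacer and then the direct repeat for the complete snRNA body. Neither stem-loop 4 nor the Sm site should remain, as the latter drives return to the nucleus.
3. Follow the guide with the native U1 downstream stretch, around ten nucleotides, and the U1 3′ box. This takes the place of a polymerase III terminator or polyadenylation signal.
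4. Keep the export-tagged protein, making sure it has no nuclear localisation signal. Confirm that the recloned spacer still gives knockdown with the active version.
5. With the inactive version, test U1 and U6 side by side, giving each its own non-targeting control. Measure the encoded protein by western blot and the RNA by RT-qPCR.
6. Examine guide distribution by RNA FISH with Cas13b present, since unloaded U1 guides appear to decay.
7. Repeat the wound assay once protein has fallen about as far as it does after RNA degradation, with the RNA preserved.

If migration now slows, loss of the protein can explain the original phenotype. If it stays normal despite comparable protein loss, mapping an RNA function becomes reasonable. If protein remains high, the question is still open. Evidence for U1-guided blocking comes mainly from reporters, so the blot is essential for this endogenous transcript.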